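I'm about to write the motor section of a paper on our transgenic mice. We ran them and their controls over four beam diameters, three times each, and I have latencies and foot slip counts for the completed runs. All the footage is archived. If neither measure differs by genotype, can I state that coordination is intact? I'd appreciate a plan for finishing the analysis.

Those two measures cannot support that statement by themselves. A mouse can sometimes pull itself along the beam in a normal time, and clinging on could conceivably reduce its slips.

1. Reopen the archive, including the unfinished runs. Using prewritten rules, have a blinded colleague call each a walk (belly off the beam, feet on top), crawl (dragging or side clasping) or failure (fall, jump or rescue).

2. Express each animal's walks as a share of all its tries. Compare the proportion of animals walking most tries with Fisher's exact test per diameter, at 0.05/4. Avoid pooling beams, because the effect may sit solely in the middle of the range or at its narrow end.

3. Tabulate latencies and slips by style and diameter. Check there whether crawling is actually slower in your animals, since reports conflict and the evidence for masking comes from one line.

If all four outcomes match on beams that challenge controls, say that you detected no impairment. If transgenics crawl more, examine weight and strength, then seek confirmation from ladder gait.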